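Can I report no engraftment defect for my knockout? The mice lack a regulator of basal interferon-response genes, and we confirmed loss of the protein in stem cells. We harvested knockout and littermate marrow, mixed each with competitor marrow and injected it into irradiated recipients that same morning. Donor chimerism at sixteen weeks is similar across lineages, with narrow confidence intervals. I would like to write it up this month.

Yes, go ahead. An interferon-linked requirement can be missed when stem cells are expanded in albumin-containing medium, where differentiation and inflammatory cytokines may cover for the lost signal. That situation calls for a repeat in polyvinyl alcohol medium. Your marrow went from donor to recipient in one morning, so there was no culture period to create the problem.

Compare chimerism by genotype as usual, treating donors as the biological replicates. Give the difference and its confidence interval, and state that the gene was not detectably required for reconstitution in primary recipients.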